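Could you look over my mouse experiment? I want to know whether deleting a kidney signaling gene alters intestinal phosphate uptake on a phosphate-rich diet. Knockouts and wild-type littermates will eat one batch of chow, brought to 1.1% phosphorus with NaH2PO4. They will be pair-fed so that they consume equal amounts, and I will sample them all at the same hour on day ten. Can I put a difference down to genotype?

Yes. Your salt adds acid as well as phosphate, which matters when comparing supplemented food with a low-phosphate or sodium chloride control. Uptake can then rise, possibly owing to the acid, though not every lab sees the same thing. For that comparison you would check your mice against pH-matched food.

Here, both genotypes eat equal amounts of one batch, so they receive the same phosphate and the same acid. Keep your two groups, assay them together with the mouse as the replicate, and report any difference as an effect of genotype on this NaH2PO4-supplemented diet.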